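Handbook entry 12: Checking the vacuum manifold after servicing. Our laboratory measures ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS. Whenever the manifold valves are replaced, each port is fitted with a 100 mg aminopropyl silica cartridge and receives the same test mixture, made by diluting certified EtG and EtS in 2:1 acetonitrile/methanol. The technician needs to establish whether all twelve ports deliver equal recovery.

Separate elutions are needed when a cartridge carries meconium, because methanolic ammonia releases its interferences along with the analytes. This mixture contains only standards and solvent, so the ordinary single elution is appropriate.

1. Condition each cartridge with 1 mL methanol and then 1 mL of 1% aqueous formic acid, to wet the bed and charge its amino groups.
2. Load equal volumes of the mixture, so that every port starts with the same amount.
3. Wash with 1 mL methanol and apply vacuum for 3 minutes to clear the remaining liquid.
4. Elute with 1 mL of 5% ammonium hydroxide in methanol, which neutralizes the sorbent and frees both compounds almost completely. Make it that day, since ammonia escapes on standing.
5. Add deuterated standards to the eluates, so that they correct for injection differences without hiding cartridge losses.
6. Evaporate under nitrogen at 50 °C and redissolve in 100 µL of 0.1% aqueous formic acid for injection.
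7. Compare each response ratio with an unextracted aliquot prepared to the same final volume. Inspect any low port for leaks or uneven flow.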